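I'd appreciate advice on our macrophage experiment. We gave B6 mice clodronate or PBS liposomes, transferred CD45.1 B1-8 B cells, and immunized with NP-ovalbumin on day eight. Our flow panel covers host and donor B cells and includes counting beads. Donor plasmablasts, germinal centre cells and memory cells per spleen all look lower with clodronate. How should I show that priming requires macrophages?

First plot total B cells per spleen. Even with your eight-day gap, clodronate can leave that entire compartment much smaller, which makes general loss resemble failed priming of every subset.

If it is smaller, compare 100 × donor subset events ÷ total B cell events for each mouse, keeping CD19-low, CD138-positive cells in the gate. Present the overall loss as its own finding. Subsets that merely follow it show no specific macrophage requirement.

Labs differ on this effect, so check unimmunized recipients too. If their donor counts hold steady while host cells fall, stay with counts.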